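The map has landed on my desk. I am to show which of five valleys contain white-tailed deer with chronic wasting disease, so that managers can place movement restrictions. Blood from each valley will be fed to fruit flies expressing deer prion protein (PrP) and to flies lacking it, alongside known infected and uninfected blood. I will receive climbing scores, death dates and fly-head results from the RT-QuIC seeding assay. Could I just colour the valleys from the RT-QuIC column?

That would paint infected valleys as clear. Deer-PrP flies fed infected white-tailed deer blood climb worse with age and die earlier, yet their heads remain RT-QuIC negative.

I need to flag donors whose blood accelerates climbing decline relative to uninfected blood, only in PrP flies, with shorter survival as support. Negative heads cannot cancel that flag. Since I have no established error rates, I will request immunohistochemistry on flagged donors' lymphoid tissue. I will colour valleys as confirmed, presumptive or "not detected" on that basis.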